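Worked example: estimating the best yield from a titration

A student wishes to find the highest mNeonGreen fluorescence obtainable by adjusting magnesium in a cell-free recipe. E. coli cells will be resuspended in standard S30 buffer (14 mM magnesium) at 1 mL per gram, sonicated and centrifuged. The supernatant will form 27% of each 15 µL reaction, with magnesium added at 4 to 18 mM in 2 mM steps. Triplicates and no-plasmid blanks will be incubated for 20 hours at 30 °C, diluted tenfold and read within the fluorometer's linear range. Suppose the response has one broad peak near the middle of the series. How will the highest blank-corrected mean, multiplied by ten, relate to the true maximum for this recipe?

I am comparing the best of eight tested conditions with the top of a continuous curve, so I want to know what could separate them. My first thought is that the extract brings its own magnesium. At 27% of the reaction, undiluted S30 buffer would contribute about 3.8 mM, although the real figure depends on dilution by the cell contents and on the magnesium those cells supply. That offset is the same in every tube, however, so it shifts the concentration axis without changing the peak height. It would matter if it pushed the optimum outside the series, but the peak is near the middle. Changing the extract fraction could move the best added concentration, but here the fraction is fixed.

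Next I ask whether the blank and the dilution behave as assumed. The blanks contain the same extract and receive the same incubation and dilution, so their background should cancel well. Expression could alter that background slightly, but hardly enough to rival a productive mNeonGreen reaction. Tenfold dilution also reduces absorption by the lysate and magnesium differences between samples, and the readings are linear, so multiplying by ten is reasonable.

Finally, I consider picking the highest point. The true optimum can be at most 1 mM from a tested concentration, which costs little on a broad peak, roughly a few percent at most. Choosing the largest of several similar, noisy means introduces a small upward bias, of the order of one standard error or less. These errors need not cancel exactly, but neither should be large with reasonably consistent triplicates.

I therefore expect the highest blank-corrected mean, multiplied by ten, to be a good estimate of the true maximum for this extract and recipe at 20 hours, within roughly the experimental scatter. I would report the corresponding concentration as added magnesium.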